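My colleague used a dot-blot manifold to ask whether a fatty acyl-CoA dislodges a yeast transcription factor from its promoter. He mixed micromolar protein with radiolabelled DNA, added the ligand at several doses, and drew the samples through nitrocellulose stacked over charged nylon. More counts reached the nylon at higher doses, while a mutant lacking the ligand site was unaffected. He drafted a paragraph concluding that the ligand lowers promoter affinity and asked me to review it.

The samples went onto the filter without being spun, and nitrocellulose retains precipitated protein and DNA as well as soluble complexes. A ligand that prevents precipitation will therefore send more DNA to the nylon even if affinity hardly moves. The mutant shows that the ligand has to bind, which both explanations predict. I would ask for the following work.

1. Titrate the protein against the promoter and an unrelated fragment of similar length. Similar retention suggests a nonspecific process, possibly aggregation.

2. Separate the retained material into its parts, which matters most. Count an aliquot of each reaction, centrifuge the rest, count an equal aliquot of supernatant, and filter the supernatant. Nylon now reports free DNA, nitrocellulose estimates soluble complex, and the loss on spinning estimates insoluble DNA. Correct for volume, divide everything by the total from a DNA-only reaction, and record any shortfall as missing. Dividing by the sum of the two dots would hide lost material.

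3. Follow those fractions across the doses. Free DNA gained at the expense of soluble complex is consistent with release. Free DNA gained from the insoluble or missing pool, with the complex steady, suggests solubilization.

4. Check for cloudiness and pellets with protein alone and protein plus DNA, each with and without ligand, and repeat with the mutant. Rely on supernatant measurements too, since dilute aggregates can be invisible.

5. Run full solution titrations on cleared samples, for example by thermophoresis, with no ligand, saturating ligand and a nonbinding analogue. If clearing removes much material, the nominal concentrations are wrong, so use less protein or adjust salt or detergent first.

6. Divide Kd with ligand by Kd without it. Keep the drafted conclusion only if the increase clearly exceeds replicate uncertainty and the analogue's effect.

How often solubilization passes for release is not known, so these checks must decide it for his protein. An unchanged Kd would still leave room for regulation in yeast through other sites or partner proteins.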